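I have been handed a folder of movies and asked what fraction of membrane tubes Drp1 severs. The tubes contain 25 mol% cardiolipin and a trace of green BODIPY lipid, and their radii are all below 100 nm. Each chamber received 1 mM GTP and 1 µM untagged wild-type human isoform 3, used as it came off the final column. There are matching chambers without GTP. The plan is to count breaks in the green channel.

These images arise from dye in the membrane, so a cut appears as a gap. Trouble comes when Drp1 itself carries Alexa 488 or GFP, because the label can impair it while unlabeled protein mixed in does the cutting. Labs report mixed results with such probes, so I would test one alone for binding and lipid-stimulated GTPase activity.

Here, though, the BODIPY is on a lipid and every Drp1 molecule is unmodified. I will count as planned, divide severed tubes by total tubes, and compare with the chambers lacking GTP.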